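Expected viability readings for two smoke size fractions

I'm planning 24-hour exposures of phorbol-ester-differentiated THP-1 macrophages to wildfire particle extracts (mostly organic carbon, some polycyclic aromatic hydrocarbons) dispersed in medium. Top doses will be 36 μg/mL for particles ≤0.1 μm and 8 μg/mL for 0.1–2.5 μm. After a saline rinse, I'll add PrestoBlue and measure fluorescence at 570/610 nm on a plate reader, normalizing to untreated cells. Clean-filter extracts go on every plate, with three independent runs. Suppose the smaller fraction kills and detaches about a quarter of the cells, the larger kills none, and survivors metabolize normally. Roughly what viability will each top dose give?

I start from PrestoBlue reporting the total reducing activity left in the well. Detached cells leave with the rinse, so three quarters of the cells, metabolizing normally, should give three quarters of the signal.

What else differs from the untreated wells? Only exposed cells retain particles, and clean-filter extracts cannot cancel their optical effects. Assuming 100 μL in a 96-well plate, the higher dose supplies about 11 μg/cm². Organic-rich smoke absorbs weakly at 570–610 nm, so I roughly estimate a loss of around a tenth if everything stayed, and a few percent at most after rinsing. That is well short of 25%, and the 8 μg/mL dose should matter less. Polycyclic aromatic hydrocarbons mostly fluoresce at much shorter wavelengths.

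I also wonder whether retained particles could reduce resazurin directly and mask the loss. They would have to rival thousands of active cells, which seems unlikely once soluble material has been rinsed away.

I therefore expect about 75% viability for the ≤0.1 μm fraction at 36 μg/mL and about 100% for the 0.1–2.5 μm fraction at 8 μg/mL, after subtracting the reagent blank and reading within the linear range. Because the doses differ, this would not establish greater toxicity per microgram.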